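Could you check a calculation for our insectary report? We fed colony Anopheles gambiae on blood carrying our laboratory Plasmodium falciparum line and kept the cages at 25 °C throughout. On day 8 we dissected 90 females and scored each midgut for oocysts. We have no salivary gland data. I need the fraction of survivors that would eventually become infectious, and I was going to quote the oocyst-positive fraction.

Go ahead with that estimate. The eventual infectious fraction is oocyst prevalence multiplied by the probability that an oocyst-positive mosquito develops gland sporozoites. That probability collapses above 28 °C, where heat makes even established infections fail, so hot cages need a separate estimate of it. Your cages stayed at 25 °C, where it is close to one for this laboratory pairing. Divide the number of positive midguts by 90, attach a binomial confidence interval, and report the result as the expected gland-positive fraction among females that survive until parasite development is complete.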